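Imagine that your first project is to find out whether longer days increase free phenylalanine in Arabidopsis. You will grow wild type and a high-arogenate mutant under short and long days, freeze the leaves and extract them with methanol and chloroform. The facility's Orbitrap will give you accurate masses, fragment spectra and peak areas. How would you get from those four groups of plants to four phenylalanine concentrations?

Start with what is in the tube. Arogenate sits one step before phenylalanine, and it tolerates neither acid nor heat. Prepare your extract without buffer and about half of it becomes phenylalanine. In a mutant like this, you could report six times what the leaf contained. Would a spiked standard warn you? No, it would be recovered nicely. Would the error cancel between groups? It depends on each group's ratio of arogenate to phenylalanine, so you can't assume that, or even that wild type is clean.

So we protect the precursor. Your samples live on ice, and every spin is at four degrees. Weigh 30 to 40 milligrams of frozen powder. Add 400 microlitres of two-to-one methanol:chloroform, with 25 micromolar norvaline as your internal standard. Extract for an hour and spin. Move 175 microlitres of supernatant to a fresh tube, with 75 of chloroform and 135 of one percent 2-amino-2-methyl-1-propanol at pH 10. Vortex, spin and freeze-dry 250 microlitres of the upper phase. Bring it back in 100 microlitres of 80 percent methanol with one millimolar sodium hydroxide. Remember both the buffer and the hydroxide, because together they bring conversion down to between one and five percent.

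Now, the arogenate you saved will make phenylalanine ions after the column, so the two must elute apart. Run PEEK-lined zwitterionic HILIC with an acetonitrile/water gradient containing five millimolar ammonium acetate and 0.2 percent acetic acid, plus five micromolar medronic acid on the aqueous side. In negative mode you'll see two peaks at 164.071, and fragmentation won't distinguish them. Your standard's retention time tells you which to quantify.

Finally, split some wild-type and mutant extracts from both day lengths, and work up one portion with water and no hydroxide. If phenylalanine matches, the bias there is small. If water gives more while tyrosine and tryptophan hold steady, take all four concentrations from the alkaline preparation.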